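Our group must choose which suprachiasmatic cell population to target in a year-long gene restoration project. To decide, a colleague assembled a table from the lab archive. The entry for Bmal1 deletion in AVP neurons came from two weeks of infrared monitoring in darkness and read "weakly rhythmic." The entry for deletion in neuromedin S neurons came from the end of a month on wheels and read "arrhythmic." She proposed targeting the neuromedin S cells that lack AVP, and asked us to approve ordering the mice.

Hold the order until both lines have been compared in the same assay at the same time in darkness. The proposal rests on a difference that the recording methods alone could produce. AVP-neuron Bmal1 knockouts usually stay weakly rhythmic under motion sensors, but on wheels most become arrhythmic after some 10–20 days. Neuromedin S knockouts also lose wheel rhythms gradually, while their home-cage rhythms resemble those of the AVP line. Either line could thus have supplied both table entries.

The decision needs the following work.

1. Record both lines and their controls under one protocol for about four weeks in darkness. Collect motion or temperature alongside running, ideally with parallel groups housed without wheels.
2. Calculate chi-square periodograms for every mouse over equal early and late windows, such as days 1–9 and 20–28. A whole-record test can pass a mouse on its opening cycles.
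3. Find any loss on the actograms and tabulate the fraction rhythmic by line, readout and window. Give confidence intervals, which will be wide for small groups.
4. Verify that controls pass in nine-day windows and that mutants still run enough to be scored.
5. Compare readouts. Loss confined to running suggests a defect in that output. Loss across readouts only in wheel cages points to wheel access, and loss under both housing conditions points to time in darkness.
6. Before claiming that the central clock stops, examine it directly. Analyze slice PER2::LUC rhythms cycle by cycle, separating shell from core, and check disagreements with behavior by cell-specific fiber photometry. Subtract a 24-hour moving average, smooth, place each peak midway between the upward and downward zero crossings, and use peak intervals as periods.

The evidence for this assay difference is limited, varies among labs, and does not establish that wheels cause the loss. We should test it in our animals and favor her target only if the lines still differ under matched conditions.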